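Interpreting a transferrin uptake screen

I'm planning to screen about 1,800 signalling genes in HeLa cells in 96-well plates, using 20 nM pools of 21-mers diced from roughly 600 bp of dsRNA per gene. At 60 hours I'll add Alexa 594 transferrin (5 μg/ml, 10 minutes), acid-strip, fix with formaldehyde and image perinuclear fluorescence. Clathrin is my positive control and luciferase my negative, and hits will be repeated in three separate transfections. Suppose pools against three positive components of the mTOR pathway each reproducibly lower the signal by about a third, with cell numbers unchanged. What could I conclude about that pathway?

Let's ask what separates these wells from the luciferase wells besides the intended knockdown. Each pool carries different sequences, so off-target silencing would not cancel, and repeating the transfection would reproduce it. However, dicing spreads our 20 nM across hundreds of species, diluting each one's seed effects. We would also need three unrelated pools to mislead us in the same direction within one pathway. Unless they share sequence, or such drops are common across the screen, that is unlikely.

Next, equal cell numbers don't guarantee equivalent cells. Lower mTOR activity can reduce cell size and transferrin receptor abundance, and our ten-minute signal reflects receptor supply as well as internalization and some recycling. Shrinkage of roughly 10 to 20% could contribute, but would probably not explain a whole third. Receptor changes could explain much of it, although that would still be a real effect on uptake.

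We can therefore reasonably conclude that mTOR signalling positively regulates transferrin uptake in these HeLa cells, with non-overlapping pools or an mTOR inhibitor as confirmation. We cannot yet say that it speeds clathrin-mediated endocytosis itself. For that, we would measure cell size and compare internalized with surface-bound transferrin over a short time course.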